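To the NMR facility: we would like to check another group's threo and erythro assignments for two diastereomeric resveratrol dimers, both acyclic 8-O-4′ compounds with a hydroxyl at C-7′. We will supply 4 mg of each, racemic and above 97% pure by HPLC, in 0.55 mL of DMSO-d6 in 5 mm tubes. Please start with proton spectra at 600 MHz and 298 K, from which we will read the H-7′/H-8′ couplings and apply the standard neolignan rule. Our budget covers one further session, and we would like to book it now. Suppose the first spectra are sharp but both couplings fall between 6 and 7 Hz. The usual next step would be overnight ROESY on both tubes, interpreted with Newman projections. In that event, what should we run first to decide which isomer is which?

Let's start with why the rule works. In a weakly interacting solvent, the 7′ hydroxyl hydrogen bonds to the neighboring ether oxygen. This favors conformers with H-7′ and H-8′ anti in threo, typically 7 to 8 Hz or more, and gauche in erythro, about 3 to 5 Hz. Once we dissolve our compounds in DMSO, that hydroxyl has a much better acceptor available, and the chain can populate several rotamers. Two couplings of 6 to 7 Hz would most likely be averages.

Could the samples instead have become the same mixture? Epimerization at the benzylic alcohol is unlikely in neutral DMSO at 298 K, and we would see two sets of signals. Sharp lines argue against serious aggregation, and 3% impurity cannot change the main coupling. Hydroxyl coupling can complicate H-7′, but we can read the value from H-8′.

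ROESY would then sample the same rotamer mixture. Because it strongly weights short distances, even minor conformers can give convincing cross peaks, and we might draw plausible Newman projections for either assignment. Locking the chain as an acetonide is no escape, since these dimers lack the 1,3-diol of ordinary neolignans. We do better to restore the internal hydrogen bond.

Chloroform is the usual choice, but our polyphenols may barely dissolve in it. Fortunately, a proton spectrum at 600 MHz needs only a fraction of a milligram, and acetonitrile is a cosolvent that competes much less than DMSO. Recovering material from the first tubes, however, risks carrying DMSO along with it.

So we book ordinary proton spectra of both isomers in the same mixture of dry CDCl3 and just enough CD3CN to dissolve them, and we keep about 1 mg of each out of DMSO now for that purpose. If the couplings separate clearly, we assign the larger to threo. We can be fairly confident this is the better use of the session, though clean separation is not guaranteed.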